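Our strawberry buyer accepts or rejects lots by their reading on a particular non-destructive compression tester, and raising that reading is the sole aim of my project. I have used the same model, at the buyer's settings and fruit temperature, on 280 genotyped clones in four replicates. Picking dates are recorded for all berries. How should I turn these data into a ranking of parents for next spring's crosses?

A ranking hastily rebuilt around hand-scored firmness would target the wrong trait. Separate nine-point scores for skin and flesh earn their place when compression is a stand-in for the firmness of those tissues, because a whole-berry reading can obscure their genetics. Your breeding goal is the compression reading itself. Any inherited contribution to it, whether through skin, flesh, size or turgor, belongs in your phenotype, so the ordinary analysis is appropriate.

Fit reading = clone + picking date + block + error, treating clone as fixed and the others as random. Check date and block with likelihood ratio tests. Pass the adjusted clone means, weighted by replication, to a genomic prediction model.

To learn how far to trust the ranking, withhold a random fifth of the clones, predict them from the rest and correlate the predictions with their means. Average this over about 100 rounds. Then refit using all clones and choose parents with high breeding values, avoiding crosses between close relatives. Keep the buyer's settings and temperature when you test the offspring.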